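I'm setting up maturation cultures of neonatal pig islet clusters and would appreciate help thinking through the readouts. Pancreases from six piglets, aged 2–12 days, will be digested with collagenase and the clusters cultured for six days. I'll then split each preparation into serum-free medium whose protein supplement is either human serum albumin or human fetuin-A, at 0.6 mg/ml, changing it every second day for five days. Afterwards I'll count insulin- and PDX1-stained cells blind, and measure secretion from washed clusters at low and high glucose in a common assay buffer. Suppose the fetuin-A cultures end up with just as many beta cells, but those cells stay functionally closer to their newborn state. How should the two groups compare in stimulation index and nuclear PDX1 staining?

The stimulation index is insulin released at high glucose divided by that released at low glucose, so beta-cell number largely cancels. Immature beta cells tend to release relatively more at low glucose and respond weakly to a rise, and both features reduce the ratio. Leakage from damaged cells could do the same, but it would have to be substantially greater with fetuin-A, and equal beta-cell numbers give no reason to expect that. Washing and using a common buffer also make direct interference by the supplement unlikely. Keep the absolute secretion values and insulin content so you can see which part of the ratio moved.

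Neonatal pig clusters respond only modestly to glucose, so a gap could be hidden if the albumin cultures barely mature. Eleven days of culture should allow a measurable response, and your paired preparations help with the spread in donor age. A day-six sample would show how far each group has advanced.

PDX1 antibody also stains ductal and progenitor cells, which are plentiful in these clusters and could dilute a beta-cell difference in a whole-cluster count. Your insulin stain solves this if you score nuclear PDX1 within insulin-positive cells. Record intensity as well as positivity, since immature beta cells still express it. If fetuin-A had no effect on maturation, both this measure and the index should match within each piglet's preparation.

On your supposition, the fetuin-A cultures should have a lower stimulation index, closer to 1, and weaker nuclear PDX1 staining, with a smaller fraction of beta cells showing strongly positive nuclei. The albumin cultures should show a clearer glucose response and stronger nuclear PDX1, despite equal insulin-positive counts. Secretion is the more direct evidence of functional maturity, with PDX1 supporting it.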